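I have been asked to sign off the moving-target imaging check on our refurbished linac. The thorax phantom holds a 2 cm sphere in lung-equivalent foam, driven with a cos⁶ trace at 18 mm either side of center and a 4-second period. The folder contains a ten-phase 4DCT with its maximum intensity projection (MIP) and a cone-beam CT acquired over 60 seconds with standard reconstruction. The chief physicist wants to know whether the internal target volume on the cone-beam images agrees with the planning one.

Before drawing anything, I should decide whether this acquisition can show the whole path. A cos⁶ trace lingers at exhale and passes quickly through inhale. On a scan lasting about 6 seconds, the inhale positions appear in so few projection angles that they reconstruct as faint smears. For a 2 cm sphere at amplitudes of 15 mm or more, the contour then collapses to little more than the sphere itself.

My amplitude is in that range, but this scan took 60 seconds. That covers fifteen breaths, so the inhale positions were seen from directions spread around the rotation. A scan this slow should recover the envelope at 18 mm, and the ordinary comparison is the right one.

1. I will calculate the reference volumes. With d = 2 cm, the static volume is πd³/6, or 4.2 cc. With amplitude A = 1.8 cm, motion adds πd²A/2, or 11.3 cc, for a swept volume of 15.5 cc.
2. I will contour the MIP at −600 HU and remove artifacts by hand in a fixed lung window. Its volume should approach the swept volume.
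3. I will contour the cone-beam images with the same threshold, window and editing rules, so that my technique does not create a difference.
4. I will register the two datasets on the stationary phantom body, because aligning on the sphere could hide a real offset.
5. I will compare volumes, lengths and overlap. I expect the volumes to agree within roughly 1 cc and both lengths to approach 56 mm, which is the diameter plus the full travel. Dice overlap, twice the shared volume divided by the sum of the two volumes, should be around 0.8.

If the results meet our tolerances, I will sign off using the scan already in the folder. If they do not, I will start with the drive settings, the 4DCT phase sorting and the registration.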